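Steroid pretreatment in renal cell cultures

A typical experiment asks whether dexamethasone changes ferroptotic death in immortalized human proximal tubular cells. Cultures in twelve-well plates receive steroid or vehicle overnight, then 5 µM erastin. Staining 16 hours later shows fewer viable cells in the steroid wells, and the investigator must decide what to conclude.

The conclusion applies to that hour only, since vehicle cultures may have suffered more death by 24 hours. Apparently, glutathione loss dominates first, while receptor-dependent ferritin induction and reduced labile iron prevail later.

Sample from death onset until most controls have died. At every time, divide steroid viability by matched vehicle viability. A shift from below 1 to above 1, supported by a treatment-by-time interaction, indicates reversal. Follow ferritin and labile iron together with glutathione. Evidence is limited to one line, and iron's role needs testing by repletion or ferritin knockdown.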